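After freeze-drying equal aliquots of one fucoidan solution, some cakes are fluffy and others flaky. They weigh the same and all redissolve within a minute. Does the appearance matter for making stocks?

No, the appearance doesn't matter for your stocks. The aliquots came from one solution, weigh the same and dissolve quickly, so you can use them interchangeably.

The texture mostly records how each aliquot froze. Ice crystals leave their shape behind as they sublime, so small differences in cooling rate, position or the moment ice first forms can give fine fluff in one vial and flakes in the next. I would only set aside a cake that was sticky or shrunken to a glassy lump, since that suggests melting or incomplete drying.

Moisture uptake matters more for accuracy, because dried fucoidan is hygroscopic. Let the vials reach room temperature before opening them, and store unused ones tightly capped with desiccant. As you know the mass in each, the easiest approach is to dissolve the whole cake in its vial, which also avoids losing fluff to static. Rinse down the walls, make up to your final volume, and freeze any stock you won't use within a few days in single-use portions at −20 °C.

If you ever want matching cakes, use identical vials and fill depths and freeze them all the same way, but there is no need to redo these.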